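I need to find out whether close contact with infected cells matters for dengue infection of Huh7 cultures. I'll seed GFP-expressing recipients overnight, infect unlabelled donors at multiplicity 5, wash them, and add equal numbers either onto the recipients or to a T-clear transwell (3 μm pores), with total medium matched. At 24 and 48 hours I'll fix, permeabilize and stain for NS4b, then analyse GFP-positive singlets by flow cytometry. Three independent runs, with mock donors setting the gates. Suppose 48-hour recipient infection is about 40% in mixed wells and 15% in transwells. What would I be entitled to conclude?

My first question is whether the membrane simply holds back free virus. A dengue virion is about 50 nm across, so a 3 μm pore is some sixty times wider. The membrane is only about 10 μm thick, and even with roughly a tenth of its area open, it resists diffusion about as much as an extra 0.1 mm of medium. Allowing for multiple hits, 40% versus 15% corresponds to roughly a threefold difference in effective exposure. The filter would have to remove about two thirds of the virus, which seems unlikely in serum-containing medium, and the 15% indicates that infection does get across.

Distance matters more to my interpretation. Insert donors sit roughly a millimetre from the recipients, and virus needs many hours to diffuse that far, helped by convection but losing infectivity along the way. In mixed wells it is released within micrometres of its next target. That could account for much of the difference, but it is one of the ways being close helps. It limits what I can say about mechanism while leaving the advantage of closeness intact.

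I also wonder whether donor material could make recipients look infected. Singlet gating removes most donor–recipient pairs, and NS4b is a nonstructural protein, so substantial intracellular staining points to replication. Stuck debris or residual doublets would have to account for a quarter of all recipients to close the gap, which is implausible.

I would conclude that close co-culture with infected donors makes dengue transmission to Huh7 cells more efficient, giving about 2.7 times as many infected recipients at 48 hours, and that contact is not required for infection. I would stop short of claiming a dedicated cell-to-cell route or assigning the extra 25 percentage points to one, since short-range delivery of free virions could also contribute.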